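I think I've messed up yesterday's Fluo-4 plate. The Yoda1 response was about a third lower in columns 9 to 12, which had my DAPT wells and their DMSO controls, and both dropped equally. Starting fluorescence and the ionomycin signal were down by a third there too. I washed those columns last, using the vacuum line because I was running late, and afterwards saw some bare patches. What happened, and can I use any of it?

You almost certainly sucked off some cells with the vacuum line, and much of the plate is probably usable. Fluo-4 signal scales with the number of loaded cells, so losing a third lowers the baseline, Yoda1 and ionomycin signals together. The bare patches fit that, and the equal drop in the DMSO controls means DAPT isn't responsible. Dye loss from the different wash timing could have contributed, but the same correction covers both.

1. Subtract the background, using cell-free wells with the same buffer if you have them. Background doesn't fall with cell number, so leaving it in makes sparse wells look less responsive.

2. Express each well as ΔF/F0, the rise divided by its own baseline. As a cross-check, divide the Yoda1 rise by the ionomycin rise.

3. Compare the normalised DMSO wells with equivalently treated wells in columns 1 to 8, if there are any. If the size and shape of the responses agree, the correction has worked.

4. Compare DAPT only with its DMSO controls in columns 9 to 12, since they had the same handling.

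5. Exclude wells with drifting baselines or a starting signal barely above blank, applying the same rule to both groups, and record the wash problem.

If the normalised controls still differ, the remaining cells may have been disturbed, which matters for a mechanosensitive channel. In that case, treat the plate as a pilot and repeat it. Otherwise, count it as one of your replicates.

Next time, wash with a multichannel pipette against the well wall, leaving 20 to 30 µl behind so that the monolayer stays covered, and spread the treatments across the plate so that wash order can't track with condition. A quick look under the microscope before reading lets you flag damaged wells before you know their results.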